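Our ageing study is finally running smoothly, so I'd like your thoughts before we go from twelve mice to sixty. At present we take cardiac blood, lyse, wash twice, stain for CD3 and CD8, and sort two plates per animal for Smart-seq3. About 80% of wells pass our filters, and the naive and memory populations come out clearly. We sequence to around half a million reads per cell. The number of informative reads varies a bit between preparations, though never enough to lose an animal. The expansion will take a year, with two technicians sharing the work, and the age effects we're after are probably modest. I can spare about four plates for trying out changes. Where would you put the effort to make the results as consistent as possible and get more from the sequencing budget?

Your protocol is working, so I'd put most effort into balancing batches, since a year's drift could rival a modest age effect. Process young and old mice together at the same time of day, give both technicians every age, and mix ages across library preparations and sequencing runs. Reserve single lots of enzymes and oligos, and sort a few wells of one frozen reference sample onto every plate.

Before using any plates, check each well's globin fraction (Hba-a1, Hba-a2, Hbb-bs and Hbb-bt) by preparation and age. Even after lysis and washing, a large minority of passing wells can lose reads to globin, probably from co-sorted red cells. Keep clear T cells with enough other reads, and check that age effects hold with globin as a covariate.

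If informative means UMI-containing reads, the likeliest variable is the ratio of Tn5 to cDNA. Use cDNA from two spare plates to try half, current and double Tn5 at a fixed, measured input, comparing molecules detected at equal depth. If the lost reads are instead adapter dimers, tighten the bead cleanup.

Use the other two plates to run the final protocol, one per technician from the same blood. If globin is common, sort half of each with a Ter119 exclusion to see whether it helps. Include a viability dye and index-record CD44, CD62L and CD49d, which help separate the virtual memory cells that accumulate with age.

The easiest saving needs no plates. Downsample existing data to 100,000, 200,000 and 300,000 reads per cell. If per-mouse profiles and rarer genes of interest hold up, you can probably halve your sequencing. Keep all sixty mice, because power comes mainly from animals, and analyse counts summed per mouse within each subset.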